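Six hours after a few nanoliters of manganese enter a mouse's frontal cortex, a small brainstem nucleus can already be brighter on MRI. At 24 hours the signal has declined, probably because the emptying injection site no longer replaces what is cleared.

Over a longer span, cell-laden gels mineralized in culture can lose their mineral under mouse skin. Without a bone-inducing protein, deposits present at three weeks may be gone after five. Whether the scale is hours or weeks, a late observation misses a temporary state.

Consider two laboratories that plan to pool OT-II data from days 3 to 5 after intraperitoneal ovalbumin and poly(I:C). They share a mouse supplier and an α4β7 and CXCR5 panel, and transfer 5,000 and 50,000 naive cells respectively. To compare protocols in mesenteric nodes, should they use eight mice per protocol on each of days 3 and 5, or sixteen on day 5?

The second design infers agreement throughout from agreement at the finish, by which time an initial difference may have faded. Transfer size supplies the difference here, and the day 5 stain stands where the late scans stood. The protocols would seem interchangeable, and an early discrepancy might later be credited to an experimental treatment. Only the pattern carries over, since the T cell mechanism is unknown.

Although more precursors might be expected to compete and express less α4β7, 50,000 cells yield a larger positive fraction than 5,000 on day 3. The fractions converge by day 5, and neither CXCR5 frequency nor relative egress detectably depends on dose. The laboratories should choose the two-day design, immunize identically, and put a confidence interval on each day's difference. Their day 3 α4β7 data should remain separated by dose.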